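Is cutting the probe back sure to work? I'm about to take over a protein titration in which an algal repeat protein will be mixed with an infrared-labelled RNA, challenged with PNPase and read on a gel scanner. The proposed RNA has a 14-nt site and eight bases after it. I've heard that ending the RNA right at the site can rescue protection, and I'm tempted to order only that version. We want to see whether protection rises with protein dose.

No, it isn't sure, because results differ between labs. With yeast Dmr1 and Synechocystis PNPase in vitro, a short site with flanks is bound yet degraded, while the bare site is at least partly protected. That makes trimming a sensible first try for my protein, and worth a direct comparison. Relying on the proposed RNA alone could give me a flat titration despite real binding.

I'll order two RNAs with the same 5′ end and dye, one ending 0–1 nt after the site and one keeping all eight bases. Before the full series, I'll test both at a single dose.

That means trace RNA and 1.2 µg protein, held on ice for 20 minutes in 14 µL of 20 mM Tris-HCl pH 8.0, 100 mM KCl, 10% glycerol, 1 mM spermidine, RNase inhibitor and 2 mM each of DTT, MgCl₂ and sodium phosphate. Digestion follows with 0.2 µg PNPase at 25°C for 30 minutes.

I'll scan a 20% denaturing gel and divide each full-length signal by that of a matching lane containing protein but no PNPase. Any nuclease in the preparation would increase with dose, so every point in the later titration gets its own reference. A nonbinding RNA and an equal-mass BSA substitution will show whether digestion is effective. Survival in either means I fix the assay before going on.

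The pilot then decides the substrate. If only the trimmed RNA remains, I'll use it. If the tailed one remains or produces a protein-dependent fragment, I'll keep the proposed design. If neither does, I'll confirm binding by gel shift and try a longer native site, less enzyme or Dis3, without rejecting the site on the digest alone.

Should the budget cover just one version, it will be the trimmed one. Otherwise I'll order both and run the titration on the RNA that the pilot selects.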